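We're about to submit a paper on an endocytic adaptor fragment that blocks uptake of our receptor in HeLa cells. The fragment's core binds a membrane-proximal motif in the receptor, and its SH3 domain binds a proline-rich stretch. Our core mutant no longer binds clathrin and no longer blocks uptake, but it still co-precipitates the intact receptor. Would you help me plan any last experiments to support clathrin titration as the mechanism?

Make a receptor without the proline-rich stretch first. With intact receptor, the SH3 domain can supply your band even if the mutant core has stopped recognizing its motif.

1. Run both fragments, exactly as used for uptake, against that deletion, a proximal-motif deletion and intact receptor. An isolated core is no substitute, since the mutation's effects may depend on its surroundings.
2. Inactivate the SH3 domain in the inhibitory fragment. If uptake stays blocked, that contact is unnecessary, but the core could still act by covering the motif.
3. Assay shorter pieces for receptor binding, clathrin binding and inhibition. A piece that blocks without clathrin argues against simple titration.
4. See whether the proximal-motif deletion escapes the block, provided it still internalizes measurably. Check transferrin too, since a clathrin shortage should affect it.

The first step decides your wording. If the mutant alone fails to bind receptor lacking the proline-rich stretch, write that clathrin binding and a receptor contact were lost together, and that the block may depend on either or both.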